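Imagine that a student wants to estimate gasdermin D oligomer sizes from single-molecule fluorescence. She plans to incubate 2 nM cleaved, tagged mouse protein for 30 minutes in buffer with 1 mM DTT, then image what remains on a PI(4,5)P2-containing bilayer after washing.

**What should she change, and why?** She should dilute and incubate without reductant. Under these conditions, 1 mM DTT, TCEP or 2-mercaptoethanol decreases the number of spots.

**What should she measure before size?** She needs spots per area, adjusted for dilution, because brightness alone does not reveal lost signal.

**Since labs report differing results, how should she choose for her preparation?** She should compare treated and untreated halves of one batch at equal pH. DTT stays out unless the treated half is well above an uncleaved control and at least matches the other in density and brightness.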